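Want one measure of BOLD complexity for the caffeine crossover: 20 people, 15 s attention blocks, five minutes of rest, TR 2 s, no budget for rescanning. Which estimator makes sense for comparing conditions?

I would use sample entropy, calculated on each continuous run, with caffeine versus placebo at rest as the primary comparison. Your 150 resting volumes are workable for it, but too few for multiscale entropy or a precise DFA slope.

Set m = 2 and r = 0.3 times each series' standard deviation, and check that the conclusion holds at r = 0.2 and 0.4. Calculate it on parcel-averaged series, then average within a few networks chosen beforehand. If short series give undefined values, use m = 1 throughout.

No estimator will give a trustworthy value for a single 15 s block, which contains seven or eight volumes. Joining blocks creates artificial transitions, so analyse the attention run whole, with the modelled task response regressed out, and compare caffeine with placebo there too. If you compare task with rest, trim the runs to equal length and interpret the result as a difference between whole runs.

Clean every session identically, removing drift, motion, white matter and CSF signals. Avoid the usual 0.08 or 0.1 Hz low-pass filter, since its smoothing would largely determine the entropy. For motion spikes, exclude the comparison patterns that touch bad volumes instead of closing the gaps.

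Test paired differences with a sign-flipping permutation test, correcting across networks, and check for session order effects. Twenty people gives about 80% power for a paired effect size of 0.66 before correction, so report confidence intervals. Caffeine also reduces cerebral blood flow, and a lower signal-to-noise ratio can raise entropy without any neural change. Check whether entropy differences track changes in motion, BOLD amplitude and any pulse or breathing recordings.

If your hypothesis specifically concerns long-range temporal dependence, choose a wavelet maximum likelihood Hurst estimate on the same intact runs instead, accepting noisy individual values. If you mainly need an attention versus baseline contrast within the run, a standard GLM suits those blocks much better. DFA on joined blocks can give an attention-specific index of short-scale structure if they total a few hundred volumes, but joining can raise the exponent, so compare it only with identically cut data, region by region.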